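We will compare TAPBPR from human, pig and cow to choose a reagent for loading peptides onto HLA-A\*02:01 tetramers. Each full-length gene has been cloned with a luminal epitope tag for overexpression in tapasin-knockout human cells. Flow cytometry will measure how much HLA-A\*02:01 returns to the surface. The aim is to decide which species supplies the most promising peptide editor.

**Constructs.** The primary analysis will use each luminal domain fused to the HLA-G transmembrane domain, which permits surface delivery. Full-length proteins will not determine the ranking. With its native anchor and tail, even the human TN6 mutant, which cannot bind folded MHC-I, restores HLA-A\*02:01, probably by chaperoning nascent molecules.

**Acceptance check.** Human wild type and TN6 will first be tested with both anchors. Within each format, relative rescue will be calculated from fluorescence as (TN6 − empty vector)/(wild type − empty vector). We expect a high native score and will proceed only if the fusion scores near zero. This expectation rests on overexpression in one cell line and may not extend to other species.

**Ranking.** Fusions will be ordered by signal above empty vector, with total and surface TAPBPR reported alongside. Those that fail will be classed as unresolved, because an active editor can fail to rescue, possibly by trapping MHC-I inside cells.

**Confirmation.** All purified ectodomains will be tested for fluorescent peptide loading by polarization. We will fit single exponentials and compare slopes of apparent rate against TAPBPR concentration.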